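An analyst who finds no X-ray peaks at the usual positions might declare the filament lattice of resin-embedded muscle destroyed. In Technovit 9100 it actually survives, with closer spacing that shifts its peaks elsewhere. It is the collagen peaks that can truly disappear, and their loss has no established explanation.

The general mistake is to assume that things remain where they were before the sample was treated. It threatens any experiment that assigns a location.

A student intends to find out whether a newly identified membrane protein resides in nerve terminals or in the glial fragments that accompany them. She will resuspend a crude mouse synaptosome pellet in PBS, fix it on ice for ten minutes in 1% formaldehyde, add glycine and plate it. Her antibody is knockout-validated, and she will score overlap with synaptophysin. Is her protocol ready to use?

She relies on particles keeping their separateness, as the analyst relied on filaments keeping their spacing. If treatment fastens a glial fragment to a terminal, a glial protein acquires a synaptic address. The error favours overlap, and a perfectly specific antibody will report it faithfully.

The muscle gives a reason to look, but cannot identify the harmful step, since formalin alone barely changes its spacings. For synaptosomes in suspension, formaldehyde is itself a cause of clumping, despite ice, brevity and glycine. The probable explanation is that its reactions reverse and resume.

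She should fix for ten minutes with 2–2.5 mM EGS, a crosslinker that forms stable bonds, keeping out Tris, which consumes it. After thirty minutes in 50 mM glycine at 4°C, the negatively charged terminals need only an hour on positively charged glass, with no spinning or surface crosslinking. She must confirm that her antibody still works. Finally, because aggregates also form without fixative, she should limit pelleting and delays, and trust overlap only after checking that the largely exclusive markers VGLUT1 and VGAT seldom share a particle.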